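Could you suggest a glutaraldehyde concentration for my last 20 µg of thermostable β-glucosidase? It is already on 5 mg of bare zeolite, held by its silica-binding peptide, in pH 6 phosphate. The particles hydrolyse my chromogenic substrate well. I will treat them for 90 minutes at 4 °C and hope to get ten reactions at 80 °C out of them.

The cautious choice is normally 0.5%, yet here it could leave about half your enzyme elutable. Glutaraldehyde cannot anchor protein to bare zeolite, so it must build a protein network during that short, cold incubation. With one chance, use 10%: resuspend in 60 µL of buffer plus 40 µL of 25% stock. After incubating and washing, test a little with 1 M betaine, pH 6, for three five-minute rounds. Its eluates should be inactive, unlike those of a portion saved before treatment. Ten percent is not an established optimum, so compare both portions during reuse.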